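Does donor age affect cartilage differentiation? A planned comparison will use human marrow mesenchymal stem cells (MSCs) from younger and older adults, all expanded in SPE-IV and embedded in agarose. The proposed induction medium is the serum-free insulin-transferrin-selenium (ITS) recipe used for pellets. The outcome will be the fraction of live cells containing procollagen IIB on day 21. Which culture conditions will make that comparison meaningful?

Add 5% SPE-IV to every donor's induction medium, beginning at embedding. The reason follows from the outcome, which divides marker-positive live cells by all live cells and therefore describes only survivors. The unmodified ITS recipe differentiates these MSCs in pellets but does not keep them alive in agarose, although chondrocytes apparently survive there. Using it would entangle differentiation with cell death. The supplement provides good viability at day 10 while letting differentiation proceed. Compare the age groups with both kept in the same supplemented medium until harvest.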